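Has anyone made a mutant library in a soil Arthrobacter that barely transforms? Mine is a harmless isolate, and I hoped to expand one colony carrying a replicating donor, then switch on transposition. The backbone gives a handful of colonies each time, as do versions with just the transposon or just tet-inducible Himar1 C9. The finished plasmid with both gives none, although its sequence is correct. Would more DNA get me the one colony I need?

It might, but that colony would still have to survive expansion. Since each component is tolerated separately, suspect that C9 is moving the transposon before you add inducer, wrecking the plasmid or hitting essential genes. Your controls point that way without proving it.

C9 is a sensible first attempt for a quick expansion on a temperature-sensitive vector. Once it fails, move to the single mutant E137K, leaving residue 131 as glutamine, and place a theophylline riboswitch after your promoter. Make both changes, because tighter regulation alone may give C9 colonies that later disappear. E137K is still around twentyfold more active than wild type in E. coli, and you can induce a larger batch.

This arrangement works in Chlamydia, but I cannot promise it transfers to Arthrobacter. Check by growing it under selection beside the backbone for as many generations as the library will take. Should it falter, drop to Q131R-only or wild-type Himar1.

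With a stable strain, try the inducers individually and combined, count distinct chromosomal junctions with and without induction, and pool independent batches until well-sequenced samples stop adding sites.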